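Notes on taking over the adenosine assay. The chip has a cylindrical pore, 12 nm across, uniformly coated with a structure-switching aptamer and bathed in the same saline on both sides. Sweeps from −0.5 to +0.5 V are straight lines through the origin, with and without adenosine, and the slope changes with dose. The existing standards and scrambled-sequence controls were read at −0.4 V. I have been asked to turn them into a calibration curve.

Does polarity matter here? It would in a rectifying pore, where switching alters both the layer's charge density and its permeability, and those effects add on the low-current branch while tending to cancel on the high-current one. But these sweeps stay linear, bound or unbound. With no high or low branch, +0.4 V would give me the same fractional response as −0.4 V. I'll use the existing readings, divide each change from the blank by the blank current, and plot that against concentration alongside the scrambled control.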